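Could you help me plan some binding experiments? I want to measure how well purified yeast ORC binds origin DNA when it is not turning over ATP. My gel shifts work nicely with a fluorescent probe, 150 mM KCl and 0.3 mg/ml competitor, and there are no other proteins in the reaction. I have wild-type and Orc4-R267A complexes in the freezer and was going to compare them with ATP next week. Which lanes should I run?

Make your central comparison wild type with ATP against wild type with ATPγS. The analogue suppresses hydrolysis while supporting about the same binding. Add a nucleotide-free lane as the baseline, and quantify each lane as shifted signal over shifted plus free signal.

Your planned comparison would exaggerate the role of hydrolysis, because R267A also has a binding defect. Although its footprints appear normal under gentler conditions, expect ATP to do nothing for it in your buffer while raising wild-type binding around sevenfold. If you include it, give it all three nucleotide conditions too.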